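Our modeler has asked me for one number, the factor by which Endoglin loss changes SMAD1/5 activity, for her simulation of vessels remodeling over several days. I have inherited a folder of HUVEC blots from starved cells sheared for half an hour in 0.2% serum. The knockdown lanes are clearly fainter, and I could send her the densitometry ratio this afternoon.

That ratio could point her model in the wrong direction. So little serum leaves BMP9 scarce, exaggerating the need for Endoglin, while her vessels have ample ligand and sustained flow. In 20% serum, I expect knockdown to change nothing detectable at 30 minutes and to raise pSMAD1/5 by 24 hours. I'll measure both times in unstarved cells in 20% serum, at low and high shear, and send the 24-hour knockdown-to-control ratios. I'll mark them provisional, because support for this reversal is limited and comes only from cultured cells.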